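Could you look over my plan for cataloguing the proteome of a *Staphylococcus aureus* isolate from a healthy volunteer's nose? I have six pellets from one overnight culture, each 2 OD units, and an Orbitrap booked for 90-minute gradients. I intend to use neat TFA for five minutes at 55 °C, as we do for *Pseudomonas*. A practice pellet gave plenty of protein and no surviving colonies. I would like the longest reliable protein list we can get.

Make bead-beating your default. In *S. aureus*, that TFA treatment can cost roughly two-thirds of your peptide identifications, even with complete killing and normal protein yield.

The size of the loss is poorly established across strains, so measure yours. Treat three pellets with TFA. Beat three in buffered 8 M urea with 0.1 mm silica beads (three 45-second cycles, 6.5 m/s, 90-second rests), diluting to about 1.3 M for digestion at 30 °C. Run equal peptide loads identically, with match-between-runs disabled. Adopt TFA only if fully cleaved peptide counts and protein coverage are comparable.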